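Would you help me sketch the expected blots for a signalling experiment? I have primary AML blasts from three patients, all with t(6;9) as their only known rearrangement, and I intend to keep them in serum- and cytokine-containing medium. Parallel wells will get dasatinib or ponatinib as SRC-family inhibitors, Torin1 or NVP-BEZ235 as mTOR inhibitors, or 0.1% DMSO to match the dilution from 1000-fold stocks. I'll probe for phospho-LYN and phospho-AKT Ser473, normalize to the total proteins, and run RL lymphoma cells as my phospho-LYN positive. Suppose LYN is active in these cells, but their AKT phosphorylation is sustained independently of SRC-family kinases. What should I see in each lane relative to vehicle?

Let's start with what separates each treated well from its control. The patient, serum, cytokines and 0.1% DMSO all match, so they cancel, provided treatment is short enough to avoid cell death. What doesn't cancel is each drug's other targets.

Both dasatinib and ponatinib inhibit ABL1. For that to mislead us, ABL1 would have to supply much of the signal to LYN or AKT. But t(6;9) produces DEK::NUP214, which is not an ABL1 fusion, and both drugs inhibit LYN directly. We have little reason to expect normal ABL1 to change the pattern.

Ponatinib also inhibits FLT3, and FLT3-ITD is common in t(6;9) disease and invisible on a karyotype. To lower phospho-AKT substantially, FLT3 would have to dominate over the serum and cytokine inputs. Those inputs should cushion the effect, but a partial fall in an ITD-positive sample is credible. Dasatinib, which largely spares FLT3, is our cleaner test, and FLT3 status would help explain any disagreement between the two.

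We also need the antibody to read activating Tyr396, since Tyr507 is inhibitory. Tyr396 antibodies often recognize related SRC kinases, but those should fall with the same drugs. We can match the bands to the LYN doublet at about 53 and 56 kDa, with RL confirming detection.

So we sketch both phospho-signals present in vehicle, and phospho-LYN present in RL. With dasatinib and ponatinib, phospho-LYN falls sharply while phospho-AKT Ser473 stays near vehicle, allowing for a ponatinib-only dip if FLT3 contributes. With Torin1 and NVP-BEZ235, phospho-AKT falls sharply because both inhibit mTORC2, the Ser473 kinase, and BEZ235 also inhibits PI3K. Phospho-LYN stays near vehicle in those lanes, and total LYN and AKT remain roughly constant throughout.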